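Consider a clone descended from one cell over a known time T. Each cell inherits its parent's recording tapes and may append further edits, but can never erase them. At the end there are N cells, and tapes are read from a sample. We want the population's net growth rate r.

Because edits only append, an ancestor carries at most its descendants' shared prefix. Misgrouping cells shortens that prefix, implying an earlier division, and early divisions suggest rapid growth. This plausibly explains why re-dating a frozen UPGMA tree with an editing model can more than double r.

Therefore infer topology and times jointly, letting cells move. Failing that, multiply UPGMA branches by T/root height and fit a birth-death-sampling model to those times. Estimate the sampling fraction, since imposing the counted value can also bias r. Evidence is sparse, so check exp(rT) against N.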